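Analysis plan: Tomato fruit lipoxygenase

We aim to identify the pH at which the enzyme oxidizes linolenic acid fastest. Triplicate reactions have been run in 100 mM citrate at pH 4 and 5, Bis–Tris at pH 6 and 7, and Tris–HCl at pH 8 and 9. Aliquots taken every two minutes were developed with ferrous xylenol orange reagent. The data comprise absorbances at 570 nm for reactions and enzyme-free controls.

We will rerun the reactions alongside six hydroperoxide standard series, each with a blank, prepared in the six reaction buffers at the same concentration and from the same batches. Each linear region will be fitted independently. Product concentration will equal (reaction absorbance − control absorbance) / that condition's slope, and rates will come from these concentrations.

We will not pool the curves. Buffer and pH can alter color yield up to roughly twofold despite excess reagent acid, so pooling could misplace the optimum. Because that estimate rests on little evidence, only our measured slopes will be used.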